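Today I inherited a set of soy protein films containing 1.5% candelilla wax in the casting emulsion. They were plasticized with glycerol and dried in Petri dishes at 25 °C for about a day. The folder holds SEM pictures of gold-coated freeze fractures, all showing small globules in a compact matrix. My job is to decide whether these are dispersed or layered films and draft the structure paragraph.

What would a layer look like in these pictures? It might be invisible, because the contrast comes largely from how the film broke. Globules tell me that some wax is inside, while the rest could be at either face.

I therefore need a marker for the wax itself. I'll color it with Sudan III, emulsify and cast on the original schedule. Then I'll compare cross-sections with plain soy film under differential interference contrast near 200×. I must inspect the dish side as carefully as the top, because wax can accumulate there despite creaming upward.

A tube of dyed emulsion kept at 25 °C for the whole drying period will warn me of separation. Several SEM fields on each face, at 1000–2500×, will let me look for crusts. Wetting, gloss and vapor permeability are secondary clues.

I'll write "partly stratified" if bands accompany the globules, and "dispersed" if color runs throughout and both faces agree. Missed layering has only narrow, qualitative support, so I shouldn't presume either answer.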